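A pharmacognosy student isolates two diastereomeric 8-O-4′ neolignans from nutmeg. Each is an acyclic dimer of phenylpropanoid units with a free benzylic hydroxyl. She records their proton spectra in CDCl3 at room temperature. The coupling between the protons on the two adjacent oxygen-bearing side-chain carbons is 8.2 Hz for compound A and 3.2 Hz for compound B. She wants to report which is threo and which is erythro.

**1. When would this coupling be a poor guide, and does that apply here?**

It fails for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where the two isomers give nearly equal values, around 6 Hz for the alcohols. Those pairs are assigned from C-7′ and C-8′, which lie slightly further downfield in threo. Her compounds are ordinary neolignans measured in chloroform, the setting in which the usual coupling rule applies.

**2. How should she assign A and B?**

She should compare each value with the standard ranges of 7–9 Hz for threo and 3–4 Hz for erythro. Compound A is threo and compound B is erythro. Each falls within its range, and the 5 Hz gap is far larger than normal reading error.

**3. Does she need anything further before reporting?**

She needs neither a second solvent nor a carbon comparison to make this assignment. She should give the couplings, name the solvent and describe the configurations as relative. Establishing absolute configuration would take separate evidence.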